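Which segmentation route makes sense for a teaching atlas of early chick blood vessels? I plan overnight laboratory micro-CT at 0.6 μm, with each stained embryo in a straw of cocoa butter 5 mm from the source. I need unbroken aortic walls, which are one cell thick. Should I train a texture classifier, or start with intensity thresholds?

Either route needs a flimsy structure to hold still through hours next to something warm. Soft materials can deform as they absorb heat, and processing cannot recover a boundary that was never sharply recorded. Your aortic walls may come out dim or collapsed, probably from the source's radiant heat. The atlas would then show false holes, and you might blame the algorithm.

Start with thresholds, but protect the scan first. Cover the embryo's part of the straw with a few snug turns of reflective Mylar, secured beyond the field of view. Check that it rotates freely, let it settle, and compare same-angle projections several minutes apart. The best layer count isn't established, so try more if you see movement. Although cocoa butter is crystalline, expect a smooth background, probably because its attenuation hardly varies. Deal with texture or voids only if your slices actually show them.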